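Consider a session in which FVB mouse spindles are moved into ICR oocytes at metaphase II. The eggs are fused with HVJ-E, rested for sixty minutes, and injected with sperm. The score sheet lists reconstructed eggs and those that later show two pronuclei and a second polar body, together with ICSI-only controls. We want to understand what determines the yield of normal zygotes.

Let F be normal fertilization with ICSI alone. Aspiration and HVJ-E fusion activate a fraction a, which resumes meiosis without sperm while resting. Assuming those eggs fail and other losses are small, normal zygotes divided by reconstructed eggs is approximately F × (1 − a).

Supplying sperm beforehand removes that interval, so yield can approach F. Therefore, inject intact recipients, immediately apply 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse quickly, and wash.

This model is simplified, and laboratories' findings conflict. Test it by comparing both sequences with ICSI alone in age-matched eggs.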